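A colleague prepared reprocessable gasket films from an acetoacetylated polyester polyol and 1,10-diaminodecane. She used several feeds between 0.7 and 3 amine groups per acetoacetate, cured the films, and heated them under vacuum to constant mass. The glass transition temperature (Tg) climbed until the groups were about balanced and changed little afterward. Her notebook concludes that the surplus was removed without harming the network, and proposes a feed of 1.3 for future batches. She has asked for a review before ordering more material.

Her reading is sound, and she can proceed at 1.3.

The thing to check before calling surplus diamine harmless is whether a molecule anchored at one end can easily reach its own enamine. With 1,3-diaminopropane it apparently can, closing a six-membered aminal that withstands vacuum heating and occupies an acetoacetate without bridging chains. Tg then passes through a maximum near stoichiometry and drops, even though nitrogen analysis may look correct. The evidence for that mechanism is indirect, and other 1,3-diamines and 1,2-diamines are suspect only by analogy.

Her crosslinker has ten carbons between its nitrogens. Adding three gives a ring of thirteen atoms, which is unfavorable. The dangling amines can therefore attack enamines on other chains, releasing diamine to the vacuum and leaving crosslinks behind. A rise followed by a level stretch is just what this process should produce.

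She should report the plateau as it stands and keep the same stripping procedure. Nothing here calls for a search for a narrow optimum.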